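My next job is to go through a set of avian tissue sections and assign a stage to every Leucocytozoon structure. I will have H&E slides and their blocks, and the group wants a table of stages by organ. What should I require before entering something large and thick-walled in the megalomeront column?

I need a central body, the enlarged host nucleus, within one enlarged cell. Blaming its absence on the cut is tempting, but a vessel around apparent meronts can imitate a capsule. That's known in a very few lSTAL5-infected tawny owls, and I can't assume either way for other birds.

Whenever it's missing, I'll search more levels, stain a neighboring section for smooth muscle actin, and look for a lining, blood or branches. If it stays missing and both wall staining and anatomy indicate a vessel, I'll enter "intravascular cluster consistent with meronts." Anything unresolved stays unstaged.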